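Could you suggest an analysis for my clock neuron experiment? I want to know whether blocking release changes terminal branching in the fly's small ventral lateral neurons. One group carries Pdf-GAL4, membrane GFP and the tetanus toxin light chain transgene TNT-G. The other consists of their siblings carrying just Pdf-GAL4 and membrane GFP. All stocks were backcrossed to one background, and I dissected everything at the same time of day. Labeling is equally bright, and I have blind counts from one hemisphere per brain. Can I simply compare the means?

Yes, you can. The thing I look for in these experiments is what the comparison flies express. When the only baseline is the inactivated toxin, IMPTNT-V, a subtle effect can be obscured, because that construct may shift branching a little itself. Your siblings carry no toxin construct, so they already show the normal arbor.

1. Keep each brain as one observation, and plot the terminal counts by genotype. Leave out any dendritic counts, which could move the other way.
2. Subtract the sibling mean from the TNT-G mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of brains.
3. Report the difference with a Welch 95% confidence interval. It estimates the total effect of expressing TNT-G and needs no adjustment. A narrow interval around zero argues against an appreciable change, while a wide one leaves the question open.

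If you find a change and want to attribute it to lost neural activity, follow up with Kir2.1, since toxin expression could affect axon growth by other routes.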